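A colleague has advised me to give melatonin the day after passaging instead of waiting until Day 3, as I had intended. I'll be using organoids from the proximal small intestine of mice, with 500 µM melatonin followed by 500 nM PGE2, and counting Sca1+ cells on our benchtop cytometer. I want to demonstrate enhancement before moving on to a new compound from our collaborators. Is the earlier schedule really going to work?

Yes, for melatonin. Day 1 pretreatment at that dose enhances PGE2 induction in these organoids. Waiting until Day 3 loses the enhancement while PGE2 alone still works, leaving a convincing false negative.

Dose on Day 1, with vehicle and both single treatments at the same age, because younger cultures respond more strongly to PGE2 anyway. Look for a combined increase greater than the two individual increases summed.

Your collaborators' compound may have different timing. Start it on Day 1 as well, with melatonin beside it as the reference.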